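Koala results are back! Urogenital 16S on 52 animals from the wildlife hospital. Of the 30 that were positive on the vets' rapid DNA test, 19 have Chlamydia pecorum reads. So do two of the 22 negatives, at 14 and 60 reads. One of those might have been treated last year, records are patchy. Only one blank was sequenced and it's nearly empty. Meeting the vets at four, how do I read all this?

This looks believable. 16S is usually less sensitive than a targeted test, and some common primers match Chlamydia poorly, so finding 19 of 30 doesn't undermine the vets' positives. Check whether the 11 misses had weak test signals or low sequencing depth.

Call the two negatives unresolved. Counts of 14 and 60 could reflect spillover from strong positives or real, light infections, and one blank can't separate those. Treatment last year is unlikely to explain leftover DNA, though relapse or reinfection could.

Before four, check their plate neighbours, whether the blank has any C. pecorum, and whether both tests sampled the same site and day. Propose C. pecorum qPCR on all 13 disagreements, with fresh swabs from those two if possible, before changing any treatment.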